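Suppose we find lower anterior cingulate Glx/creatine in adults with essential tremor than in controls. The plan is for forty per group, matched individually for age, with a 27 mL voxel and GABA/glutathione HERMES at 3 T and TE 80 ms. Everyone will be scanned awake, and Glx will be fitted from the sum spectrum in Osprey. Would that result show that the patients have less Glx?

Best answer. Ageing is the obvious rival explanation, and your matching deals with it. What remains is that the condition under study could change the quality of the recording as well as the thing recorded. When an estimate is sensitive to quality, a difference in how well two groups are measured can pass for biology, and a larger sample won't average it away.

People with tremor may move more, which can broaden spectral lines, and sum-spectrum Glx can correlate with linewidth. A possible reason, so far untested, is that the fit struggles to divide weak long-TE signals among overlapping compounds. I can't predict the direction in your data, but it could create or exaggerate the deficit that you would attribute to disease.

The sum seems the cautious choice because it includes every transient and involves no subtraction. In adults, though, its Glx often has the larger coefficient of variation, about 19–25% in this region compared with 10–17% for the GABA difference spectrum. Neither is a dependable guide to who would be high or low on short-TE PRESS, and putting them on the PRESS scale leaves that unchanged.

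Acquire short-TE PRESS from the same voxel and base the claim on it. Because findings vary among laboratories, check each estimate's variation and relationship to linewidth while still blinded. Then compare spectral quality between groups and adjust for linewidth. A deficit seen only in the sum should remain exploratory.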